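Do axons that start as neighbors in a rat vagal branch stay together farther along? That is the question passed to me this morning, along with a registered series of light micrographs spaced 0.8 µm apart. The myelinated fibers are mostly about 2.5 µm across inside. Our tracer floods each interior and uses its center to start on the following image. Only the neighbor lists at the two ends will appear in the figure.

Those lists depend on keeping each axon's identity throughout, so I will trace every section. Below about 4 µm, slight wandering or misalignment is enough to put a carried seed outside its axon, however safe a straight-tube tilt calculation looks. Skipping raises failures per step faster than it removes steps. I would expect about a third more corrections with alternate sections, and nearly half again as many with every third. Those sizes are thinly supported, but I can check them by counting total stops for identical axons over one short stretch at each spacing.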